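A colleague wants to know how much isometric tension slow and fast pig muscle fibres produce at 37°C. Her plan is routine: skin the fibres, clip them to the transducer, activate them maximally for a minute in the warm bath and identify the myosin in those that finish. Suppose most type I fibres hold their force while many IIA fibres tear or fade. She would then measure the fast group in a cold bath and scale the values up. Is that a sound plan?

Losses like these come from a fibre type and a protocol acting together, so they would not show that IIA fibres must fail when warm. Skinned type I and IIA fibres from healthy older human vastus lateralis tolerate about three minutes of maximal isometric activation at 37°C, given fixed ends, a cool first contraction and tiny length changes. Scaling up cold values would replace the measurement she wants with an assumed temperature response.

The first thing to try is that entire protocol, solutions included. She should fix each fibre with glutaraldehyde at points 1–2 mm apart, clip it there and set sarcomeres to 2.65 µm. After pre-activating, activating and relaxing at 15°C, she resets the length, warms over 1–2 minutes, re-zeroes force, pre-activates and activates again.

Because pig muscle is a different preparation, she needs a pilot containing about 20 IIA fibres, with failures as well as survivors typed by SDS-PAGE. More than two IIA failures calls for reviewing the preparation before trying extra fibres, shorter contractions or cooling. She should plan provisionally for 37°C and commit both groups to it once the pilot loses two or fewer.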